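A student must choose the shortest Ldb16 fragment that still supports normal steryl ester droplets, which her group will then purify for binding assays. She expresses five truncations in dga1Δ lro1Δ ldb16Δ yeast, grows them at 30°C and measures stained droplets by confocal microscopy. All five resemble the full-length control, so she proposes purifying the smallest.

**Do the images justify her choice?**

No. Yeast storing only steryl esters have such scarce, small droplets at 30°C that even a broken seipin complex looks nearly normal.

**What should she do first?**

She should image again after 24 hours at 37°C, alongside full-length and empty-vector controls. Warming increases steryl ester and droplet number, exposing the defect.

**When can she pick a fragment?**

She can pick one when its size distribution matches the full-length control's, provided cells stay viable, that control gains droplets with warming, and empty-vector cells are unmistakably abnormal.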